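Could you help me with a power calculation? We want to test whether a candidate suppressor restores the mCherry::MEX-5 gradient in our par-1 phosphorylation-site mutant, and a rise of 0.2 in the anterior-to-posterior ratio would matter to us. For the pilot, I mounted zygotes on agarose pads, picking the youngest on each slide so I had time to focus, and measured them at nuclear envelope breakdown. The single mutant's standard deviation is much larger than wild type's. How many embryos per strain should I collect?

Your sample size depends on that standard deviation, and I would measure it again first. The youngest zygotes were probably still establishing polarity when the coverslip compressed them, which can make a weak par-1 mutant variable. Mounting all strains alike does not protect you. A suppressor that only improved tolerance of compression could even look like a rescue.

1. Collect a new pilot of wild type, single mutant and double mutant, letting the embryos polarize inside their mothers. Set up the optics and a 2% pad beforehand, dissect in M9, cover promptly, and write down the time.
2. Stage at once with the fluorescence off, and record the delay. In all three strains, take only zygotes whose maternal pronucleus has already set off toward the paternal one, or older ones that have not passed envelope breakdown. Seeing two pronuclei is too lax a test.
3. Pass over anything younger or unclear, even if it would soon reach the right stage. Make another slide instead.
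4. Acquire the central plane at envelope breakdown. From a wide, length-normalized stripe, calculate (A − B)/(P − B), using fixed anterior and posterior windows for A and P and untagged embryos for B.
5. Look at ratio versus mounting stage. Should the earliest accepted mutants stand apart or scatter more, tighten the cutoff for every strain and confirm with new embryos.
6. Take the new standard deviations, s₁ and s₂, of the single and double mutants. For 80% power at a two-sided 5% level, you need about n = 7.85 × (s₁² + s₂²)/0.2² accepted embryos per strain. Round up and add a few, since pilot estimates are imprecise, and grow extra worms to cover rejected slides.

The evidence for this staging rule is a practical observation in one mutant, so I cannot promise that your spread will shrink. Mount some single mutants early during the same sessions and compare their mean and spread with the accepted group. Whatever variation remains after late mounting belongs in your calculation.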